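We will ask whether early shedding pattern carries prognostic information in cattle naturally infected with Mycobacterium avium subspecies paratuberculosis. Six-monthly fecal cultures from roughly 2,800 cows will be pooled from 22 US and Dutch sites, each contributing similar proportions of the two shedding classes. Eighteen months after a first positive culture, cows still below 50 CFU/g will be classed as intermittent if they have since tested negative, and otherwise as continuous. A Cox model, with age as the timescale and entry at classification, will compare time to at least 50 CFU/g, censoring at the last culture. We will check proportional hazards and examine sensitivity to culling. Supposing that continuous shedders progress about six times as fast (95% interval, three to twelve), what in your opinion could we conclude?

The natural reading is that continuous shedding marks cows at much higher risk of reaching 50 CFU/g. Pooling could undo this if continuous shedders came mainly from sites where progression is faster anyway, perhaps through heavier exposure or different culture methods. That requires the mix of classes to differ sharply between sites, however, and here each contributes similar proportions. Site differences therefore fall on both classes alike and could not plausibly manufacture a sixfold ratio.

The natural reading holds. Provided the planned checks are satisfactory, early shedding pattern is prognostic among cows still below threshold at eighteen months, with continuous shedders progressing at roughly three to twelve times the rate of intermittent shedders of the same age.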